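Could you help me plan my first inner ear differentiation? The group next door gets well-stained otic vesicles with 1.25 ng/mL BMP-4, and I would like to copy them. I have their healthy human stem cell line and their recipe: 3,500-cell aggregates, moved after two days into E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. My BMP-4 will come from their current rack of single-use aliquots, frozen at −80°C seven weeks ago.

A working dose reflects how cells respond to one particular BMP-4 preparation. With a different lot, it may reportedly be off by sixteenfold, and you would titrate from 0 to 20 ng/mL, seeking a day 3 outer epithelium about 36 µm thick. You are sharing your neighbors' actual stock, cells and recipe, so use their 1.25 ng/mL.

1. Form aggregates on day −2, and induce on day 0 with a freshly thawed tube.
2. Image about ten on day 3, while the outer layer remains clear. Average three thickness measurements for each, then average the set.
3. Look for roughly 36 µm, allowing about 6 µm on either side. Markedly thicker suggests underdosing, and thinner suggests overdosing.
4. Stain vesicles around day 21 for CDH1, TFAP2A, SOX10, SOX2 and SIX1. Experience with the thickness target varies between labs, so let this confirm it in your hands.
5. Check for MYO7A-positive hair cells from around day 65.

Copy their lot number into your notebook and start when your cells are ready.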